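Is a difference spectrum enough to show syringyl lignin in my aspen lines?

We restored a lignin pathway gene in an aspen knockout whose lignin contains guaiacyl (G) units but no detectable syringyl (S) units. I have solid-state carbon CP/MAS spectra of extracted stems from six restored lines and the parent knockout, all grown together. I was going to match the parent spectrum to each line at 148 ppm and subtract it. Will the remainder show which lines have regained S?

Your G reference is the parent aspen itself, and that makes subtraction a sensible choice here.

The known difficulty arises when people borrow a G spectrum from pine or spruce. Softwood lignin has a shoulder around 153 ppm that hardwood G lignin does not match, which is probably why subtracting it eats into the S peak. The samples stay in roughly the right order, but S/G falls by about half and its range narrows. With such a reference, I would recommend fitting constrained peaks instead.

No softwood enters your analysis. Your reference shares the species, genetic background and growing conditions of your samples, so it brings no foreign shoulder into the calculation. Process all the spectra identically, scale the parent at 148 ppm, subtract, and look for a positive band at 153 ppm.

Reports on subtraction are not uniform, so test yours by subtracting spectra of two different parent plants. A line has convincingly regained S when its band clearly exceeds that residual. HSQC can help with any borderline lines.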